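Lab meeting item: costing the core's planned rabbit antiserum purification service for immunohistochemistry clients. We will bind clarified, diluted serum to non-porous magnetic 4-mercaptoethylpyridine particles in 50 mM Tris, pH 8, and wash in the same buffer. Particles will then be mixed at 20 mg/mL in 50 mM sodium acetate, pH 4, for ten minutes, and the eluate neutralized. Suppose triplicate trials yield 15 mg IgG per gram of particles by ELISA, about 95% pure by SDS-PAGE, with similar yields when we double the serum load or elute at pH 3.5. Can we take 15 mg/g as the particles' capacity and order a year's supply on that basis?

The measured 15 mg/g is the IgG that bound, survived washing and then came off. It equals capacity only if the particles were saturated and release was nearly complete. Doubling the serum changes little, so insufficient load is unlikely. The 95% purity argues against much contamination of the eluate, and the triplicates address repeatability.

Release needs more thought. The ligand has a pKa near 4.8, so at pH 4 it becomes mostly positive and repels positively charged IgG. That recipe comes from chromatography on hydrophilic cellulose, where the support contributes little binding and fresh buffer continually carries released antibody away. Here the support is a magnetic particle, whose surface may retain protein through hydrophobic patches or negative charges. Elution also takes place in one closed volume, where antibody can rebind. At 20 mg of particles per mL, the eluate contains 0.3 mg/mL IgG, which could represent either complete release or equilibrium with a substantial amount still bound.

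The similar yield at pH 3.5 argues against inadequate acidification, but it cannot separate those cases. On the nominal pKa, the ligand is already about 86% protonated at pH 4 and only rises to 95%, while retention by the support need not respond at all. Doubling the load cannot separate them either, since saturated particles enter elution carrying the same amount. A monolayer on micron-sized particles could plausibly be about 15 mg/g, but smaller or rougher particles could hold several times more, and no surface area is given.

There is therefore a real risk that 15 mg/g reflects incomplete elution, which would inflate the order and, if particles are reused, carry antibody between clients. The order should wait for one recovery experiment: elute the same particles repeatedly in fresh buffer, then strip them in SDS and run all fractions against IgG standards. If little follows the first eluate, 15 mg/g stands. Otherwise, the service should be costed on the yield after improving elution.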